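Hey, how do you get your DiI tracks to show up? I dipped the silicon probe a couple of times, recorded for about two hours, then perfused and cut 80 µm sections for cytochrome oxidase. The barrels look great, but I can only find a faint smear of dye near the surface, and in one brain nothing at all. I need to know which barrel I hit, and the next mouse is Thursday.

Most likely you're losing the dye during histology, with a thin coating making it worse. The cytochrome oxidase reaction product can mask fluorescence, and ethanol, xylene or detergent will strip DiI. Image the sections wet in PBS straight after cutting, using a rhodamine filter, then stain and image them again. Align the two pictures using blood vessels. Skip Triton, and use an aqueous mountant if you want the dye to survive.

A couple of dips is also on the light side. Use about 1 to 2 mg/ml DiI in ethanol or isopropanol and dip around ten times, letting each coat dry for 10 to 30 seconds. Check under a microscope that the dye reaches the tip. A smear at the surface suggests some came off on entry, so clear away blood and excess fluid, go through a clean dural opening, and avoid leaving the tip sitting in saline. Two hours in the brain is fine.

Before Thursday, insert a coated probe into a spare piece of brain, cut it, and image before and after staining. A track that disappears points to processing, while one that is faint from the start points to coating or your imaging settings. If processing is to blame and you can't image first, CM-DiI survives it better. Also revisit your old sections at 10x or 20x, since in tangential sections the track is only a tiny dot, easily missed. Follow it down from the surface smear, and look for a small slit or blood spot in brightfield.

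On the day, photograph the entry point against the surface vessels and find the principal whisker by deflecting whiskers individually and looking for the largest, earliest layer 4 response. That gives you the likely barrel even if the dye fails. Keep every section in order, including the very first ones, because they hold the vessel pattern that links your photograph to the barrel map.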